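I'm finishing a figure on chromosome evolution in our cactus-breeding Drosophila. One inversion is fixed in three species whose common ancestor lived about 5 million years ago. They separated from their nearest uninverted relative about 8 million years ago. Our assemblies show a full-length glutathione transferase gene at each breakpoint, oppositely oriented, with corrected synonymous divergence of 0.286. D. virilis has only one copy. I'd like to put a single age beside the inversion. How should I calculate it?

Draw the inversion as a bar from 5 to 8 million years, the interval given by the species that share it.

Your genes give T = K/(2r) = 0.286/(2 × 0.011) = 13 million years, using the fly neutral rate per site per million years. That dates the duplication, and assigning it to the inversion could roughly double the age. An inversion that splits an older tandem pair carries one copy to the far end and flips it, imitating the repair of staggered breaks. D. virilis may simply have branched off before the pair existed.

Before finalizing the figure, do three checks.

1. Inspect the nearest uninverted relative. Adjacent copies there are strong evidence that duplication came first.
2. Align both junctions with that relative, including noncoding DNA. Staggered breaks tend to leave shared intergenic stretches and truncated genes, whereas yours are complete.
3. Build a gene tree with neighboring family members and outgroup genes, and put an uncertainty interval on T.

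If T remains clearly above 8 million years, give the duplication its own symbol. Note in the legend that ancestral polymorphism could make the inversion older than its bar.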